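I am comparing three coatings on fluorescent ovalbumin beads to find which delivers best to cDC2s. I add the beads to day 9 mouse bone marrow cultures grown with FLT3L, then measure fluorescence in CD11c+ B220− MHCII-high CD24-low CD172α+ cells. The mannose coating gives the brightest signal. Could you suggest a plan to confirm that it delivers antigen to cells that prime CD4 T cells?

First, add CD115 and CX3CR1 to the panel and rank the coatings in cells negative for both. Those are the functional cDC2s. About half of your present gate can be CD115+ CX3CR1+ DC-lineage precursors, which capture beads avidly but prime naive T cells poorly. Your brightest coating may simply be the one they favour.

1. Give each bead preparation for one hour at 37°C, with a matched 4°C sample to estimate surface binding.
2. Wash and stain in the cold, since CD115 is labile. Include a viability dye and CD83, and leave the bead channel free.
3. Apply your existing gates to live singlets, then plot CD115 against CX3CR1. Place the boundaries with fluorescence-minus-one controls.
4. Record uptake separately in precursors, CD83− immature cDC2s and CD83+ mature cDC2s. Modest cDC2 fluorescence is normal.
5. Report the frequency of each subset for every coating. This matters especially in longer incubations, because overnight exposure to stimuli such as LPS depletes precursors and could lower the pooled signal by itself.
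6. Sort the subsets from bead-fed cultures and titrate each against 25,000 naive OT-II cells for three to five days. For a positive control, pulse a parallel culture with 100 µg/mL soluble ovalbumin for 30 minutes and wash before sorting. Monitor survival, as precursors fare badly in co-culture, which may partly explain their weak priming.

Choose the coating on uptake and priming by the double-negative cells. Tightening the MHCII gate or adding Zbtb46 will not substitute, because precursors express both.

The expected proportions rest on limited evidence from C57BL/6 cultures, so count your own. If you later inject the beads, test this exclusion before applying it to tissues, where no equivalent precursor is established.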